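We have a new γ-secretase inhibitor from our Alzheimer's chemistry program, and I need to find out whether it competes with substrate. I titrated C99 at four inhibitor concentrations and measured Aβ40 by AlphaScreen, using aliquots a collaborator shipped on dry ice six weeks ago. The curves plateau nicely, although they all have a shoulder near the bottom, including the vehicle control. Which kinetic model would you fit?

That shoulder needs checking before you choose a model. C99 kept frozen for weeks can retain its plateau activity yet give steps at low substrate, apparently because aggregated product bridges the beads. Since competition is judged from changes in apparent Km, this could give you the wrong mechanism.

Purify C99 in your own lab and start the vehicle and inhibitor titrations together, immediately after neutralizing and measuring the protein. Read the samples without delay.

Next, take low-substrate reactions with and without compound through a dilution series, matching the C99 in your standards at each step. Calculated Aβ multiplied by the dilution factor should be constant within replicate error. A linear synthetic Aβ curve cannot establish this. If no range passes, make new substrate.

Fit each validated curve to v = Vmax[S]/(Km + [S]). A rising apparent Km with unchanged Vmax is consistent with competition.

The freezing effect has only been described qualitatively, so there is no correction for your existing plates. Give the shoulder a mechanistic meaning only if it returns with fresh C99.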